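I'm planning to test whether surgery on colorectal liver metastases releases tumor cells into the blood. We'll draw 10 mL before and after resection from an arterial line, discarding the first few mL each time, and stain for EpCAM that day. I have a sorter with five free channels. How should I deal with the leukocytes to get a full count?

People usually worry about skin cells from the puncture, but an indwelling line with a discard volume takes care of that. I'd think harder about defining unwanted cells by a stain, since a stain is only known to be specific among the things it was tested against. One antibody for doubly phosphorylated myosin light chain also detects a singly phosphorylated mutant on blots, probably overlooked because that form is scarce in native samples.

Your obvious stain would be CD45, and its overlooked bearers are tumor cells, which possibly get it from leukocyte vesicles. Excluding it would lower your counts and could hide a release of CD45-positive cells.

Assign your channels to EpCAM, viability, a nuclear stain, CD45, and a lineage mix of CD3, CD14, CD16, CD19, CD20 and CD56. Count live, nucleated, lineage-negative, EpCAM-positive cells whatever their CD45, reporting the two subsets. Some tumor cells also bear CD3, CD14 or CD16, so sort lineage-positive, EpCAM-positive events separately at both draws. Add them to the total only after imaging and, if possible, copy-number confirmation.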